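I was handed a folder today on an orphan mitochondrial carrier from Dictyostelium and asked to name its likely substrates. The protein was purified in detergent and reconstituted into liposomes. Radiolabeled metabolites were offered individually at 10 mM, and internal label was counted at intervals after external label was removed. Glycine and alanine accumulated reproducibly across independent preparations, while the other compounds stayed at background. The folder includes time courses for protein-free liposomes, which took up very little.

I'll subtract the protein-free uptake at each time point and fit the early, linear part of each curve. Converting counts to moles and dividing by the amount of incorporated protein will give me initial transport rates, with uncertainty taken across preparations.

Seeing glycine and alanine together at 10 mM did make me pause. At that concentration they can nonspecifically lift a detergent-purified carrier's melting temperature by around half a degree to a degree. Had these been thermal shifts, I would want carriers with unrelated substrates tested alongside before believing either hit.

But these numbers count molecules taken into vesicles. No melting temperature enters the calculation, so that route to a false hit is absent, and the empty liposomes account for passive leakage through the lipid. I have no reason to request a set of comparison melts.

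I'll report glycine and alanine as transported substrates under these conditions and give their rates. If the group wants kinetic constants, the next job is an ordinary concentration series.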